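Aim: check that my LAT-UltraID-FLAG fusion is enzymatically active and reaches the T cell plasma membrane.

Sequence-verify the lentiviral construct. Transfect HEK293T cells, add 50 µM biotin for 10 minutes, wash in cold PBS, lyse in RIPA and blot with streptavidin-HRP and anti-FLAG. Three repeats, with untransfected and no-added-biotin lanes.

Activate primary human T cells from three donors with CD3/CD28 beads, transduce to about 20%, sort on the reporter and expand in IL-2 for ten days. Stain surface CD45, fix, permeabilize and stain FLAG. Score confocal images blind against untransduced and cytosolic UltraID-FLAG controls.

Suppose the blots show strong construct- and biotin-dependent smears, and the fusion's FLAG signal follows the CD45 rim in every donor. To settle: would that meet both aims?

The two aims rest on different evidence, so each needs its own examination. On the blot, endogenous biotinylated carboxylases will bind streptavidin, but they give a few discrete bands that also appear in untransfected cells. They cannot explain a strong smear requiring both the construct and added biotin. Ten minutes is a suitable pulse for UltraID, and labelling from biotin already in the medium is covered by the lane without supplement. A cleaved ligase fragment could produce a smear, although substantial cleavage should be visible on the anti-FLAG blot.

Activity is measured in HEK293T cells, which lack much of the T cell signalling machinery. That would matter for identifying LAT partners, but catalysis needs only ATP and biotin. The ligase sits on LAT's cytoplasmic tail, where both are available in either cell type, so the test is appropriate for showing that the fusion is active.

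The strongest imaging concern is that T cells have little cytoplasm around a large nucleus, allowing a soluble protein to resemble a membrane rim. Activated, expanded cells have more cytoplasm than resting ones, however, and scoring against cytosolic UltraID-FLAG tests this very possibility. Staining CD45 before permeabilization ties the reference signal to the surface, while untransduced cells reveal antibody background. Some internal puncta would be unsurprising, because LAT normally occupies vesicles as well.

FLAG contains lysines, so self-biotinylation could reduce antibody binding. That would chiefly weaken detection, and here the signal is visible in every donor. Overexpression or the added domain might also disturb LAT signalling, but normal signalling is outside the stated aims, and transduction at about 20% favours single integrations.

No concern remains strong enough to warrant a change, and the plan should go ahead as written. With the rim scored against the cytosolic control as described, the risk of a misleading result is low. The findings would meet both aims with good confidence, showing that the fusion is enzymatically active and reaches the T cell plasma membrane.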